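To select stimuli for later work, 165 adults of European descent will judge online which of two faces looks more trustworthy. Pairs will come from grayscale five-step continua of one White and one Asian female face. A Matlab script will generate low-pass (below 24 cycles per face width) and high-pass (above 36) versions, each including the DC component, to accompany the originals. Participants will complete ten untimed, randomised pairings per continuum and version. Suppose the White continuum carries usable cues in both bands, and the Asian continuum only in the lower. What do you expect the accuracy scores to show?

If I imagine these scores selecting the wrong stimuli while the originals performed perfectly well, my first suspect is the journey from Matlab to the participant's eye. A small screen or browser downscaling could remove fine detail while sparing the original and low-pass versions. However, 36 cycles per face width needs only 72 pixels across the face in principle, and an ordinary display gives several hundred. For a face roughly 5 to 8 degrees wide, the band starts at about 5 to 7 cycles per degree, which is comfortably visible. A few poor displays might dilute performance, but they are unlikely to erase it, and success with the high-pass White faces would show that the band was getting through.

Next I wonder whether keeping the DC component lets coarse information into the high-pass images. It carries only mean luminance, with no facial structure. To create false success, overall brightness would have to vary visibly and consistently along the continuum, and observers would have to read it as trustworthiness. Nothing here suggests that, and the image means are easily compared.

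I could also go wrong by treating one face per group as evidence about ethnicity in general, since identity and ethnicity are inseparable here. That would limit a broader claim, but it does not hinder choosing among these particular stimuli. Ten pairings can cover every pair of five steps, and untimed viewing lets people use whatever cues are present.

I therefore expect accuracy above the 50% chance level for the White continuum in the original, low-pass and high-pass versions, perhaps with some cost from filtering. The Asian continuum should be above chance in the original and low-pass versions, but near chance in the high-pass version, producing a continuum-by-filter interaction. Wherever cues are usable, widely separated steps should be easier than adjacent ones.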